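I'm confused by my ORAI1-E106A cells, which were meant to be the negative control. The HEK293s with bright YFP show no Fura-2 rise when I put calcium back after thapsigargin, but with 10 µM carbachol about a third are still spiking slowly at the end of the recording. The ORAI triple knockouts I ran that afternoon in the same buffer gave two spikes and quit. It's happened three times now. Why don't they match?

Most likely your E106A cells still have a trickle of ORAI current. The mutant works by mixing with native subunits, so a few fully native channels can escape even in bright cells, whereas the knockouts have none. Slow spiking only needs enough entry to replace the calcium lost with each spike. Pumps can clear that trickle during add-back without a visible Fura-2 rise, while with carbachol, SERCA is working and can collect it into the ER.

The other reasonable possibility is that the lines differ in calcium handling. Your knockouts are probably clonal, and may have weaker muscarinic responses or lose calcium faster, while the E106A cells keep going longer on recycled stores.

To separate these, run E106A cells in 10 µM carbachol with normal calcium, with 5 µM gadolinium added five minutes beforehand, and in calcium-free buffer with 0.5 mM EGTA. Use HEPES buffer without phosphate, bicarbonate or BSA, and keep gadolinium low, since millimolar levels block extrusion and sustain spiking. Compare the fraction still spiking at 10 to 20 minutes.

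If both treatments give a couple of spikes and then silence, residual ORAI entry is the likely answer, and 10 µM GSK-7975A would back that up. If only calcium removal works, suspect another entry route. If spiking survives both, the cells are recycling their stores, and you should repeat the comparison with E106A in the knockouts' own parental line.

You can also plot late spike frequency against YFP intensity in your three existing runs. If the spikers are the dimmer of the bright cells, a stricter cutoff may help. Either way, I'd use the triple knockouts as the negative control, ideally with a low-expression ORAI1 rescue, and describe E106A as strong suppression.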